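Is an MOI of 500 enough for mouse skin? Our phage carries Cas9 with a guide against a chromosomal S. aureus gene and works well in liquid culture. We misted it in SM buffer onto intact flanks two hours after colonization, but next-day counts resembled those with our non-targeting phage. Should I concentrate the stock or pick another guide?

Spraying in buffer is the common choice, but the film dries in around 15 minutes, while Cas9 killing takes hours. Even cells that have received the DNA probably need continued moisture to express it. Keep your guide and dose for now. Mix 10 µL of stock into about 40 µL of antimicrobial-free hydrogel, spread it over the patch, and leave it wet. Treat the non-targeting control identically, and confirm that moisture lasts as long as killing takes in culture. The evidence is limited, so retain both buffer groups to check the vehicle's effect.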